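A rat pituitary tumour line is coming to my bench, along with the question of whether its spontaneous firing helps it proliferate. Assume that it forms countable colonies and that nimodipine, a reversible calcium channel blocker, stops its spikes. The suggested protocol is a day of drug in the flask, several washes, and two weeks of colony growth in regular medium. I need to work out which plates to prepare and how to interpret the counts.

The question covers two weeks of growth, but the drug would be present only beforehand. I can't assume that washed cells stay quiet, so my main change is to keep the blocker in until counting.

There is also a risk of getting the direction wrong. In excitable mouse small-cell lung cancer cells, a day of tetrodotoxin and then washout can increase colonies, while continuous block suppresses them. That increase isn't established for pituitary cells or nimodipine. I'll have to check it here.

I'll start by finding the lowest concentration that reliably stops firing in our growth medium. Then I'll prepare three arms. One gets vehicle throughout, one gets drug for 24 hours and vehicle afterwards, and one gets drug both for those 24 hours and for the entire colony assay. All three will go through identical washes and be seeded at equal viable numbers, so that handling and starting cell counts don't explain a difference. The third arm goes straight back into drug and gets it at every feed.

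I'll add a non-excitable line, which should not respond. If it does, I'll suspect an effect unrelated to spikes. I'll also wait for colonies, since a short viability assay could miss suppression.

If the washout arm matches or exceeds vehicle, pretreatment cannot replace sustained inhibition. If the two drug arms suppress equally, pretreatment may be adequate over these two weeks. If neither alters growth, I'll confirm that the cells still fire at colony density and that the drug still silences them before accepting a negative result.

Because nimodipine blocks calcium entry directly, fewer colonies would implicate those channels without proving that the spikes themselves are needed. I'd follow that up with a second way of silencing the cells.

I'll prepare all three arms, judge the growth requirement from the continuously treated one, and describe washout as a separate intervention.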